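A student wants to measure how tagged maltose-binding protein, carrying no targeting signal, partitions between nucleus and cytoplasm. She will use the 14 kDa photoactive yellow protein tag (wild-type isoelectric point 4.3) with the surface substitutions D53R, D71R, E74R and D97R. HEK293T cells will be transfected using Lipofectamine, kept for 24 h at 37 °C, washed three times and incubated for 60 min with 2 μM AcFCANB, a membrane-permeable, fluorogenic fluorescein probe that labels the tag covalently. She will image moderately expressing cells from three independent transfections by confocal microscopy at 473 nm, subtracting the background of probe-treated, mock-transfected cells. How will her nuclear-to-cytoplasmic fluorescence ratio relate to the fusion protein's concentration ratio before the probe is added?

The probe becomes bright on binding covalently, one molecule per tag, so background-subtracted intensity tracks labelled protein concentration. It is small enough to pass freely through nuclear pores, and nucleus and cytosol have similar pH, so labelling efficiency and fluorescein brightness should be similar in both. Incomplete labelling therefore cancels in the ratio.

Could the added arginines cause aggregation or nonspecific sticking? Four acid-to-arginine changes add eight charge units, but the tag starts at roughly −6 and so ends near neutral. Maltose-binding protein is acidic and highly soluble, leaving the fusion slightly negative, far from the strongly cationic proteins that cling to nucleic acids. Aggregation is unlikely at moderate expression, and any small effect of the tag on partitioning would already be present before labelling. Attaching a probe of roughly 1 kDa to a fusion of roughly 55 kDa should not redistribute it.

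Her fluorescence ratio, measured in representative nucleoplasm and cytosol, will therefore approximately equal the fusion protein's nuclear-to-cytoplasmic concentration ratio before the probe was added.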